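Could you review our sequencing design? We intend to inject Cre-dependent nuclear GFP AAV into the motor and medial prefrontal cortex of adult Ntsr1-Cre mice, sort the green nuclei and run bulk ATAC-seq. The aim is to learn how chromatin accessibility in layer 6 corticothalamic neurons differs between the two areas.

Sorting discards position, so do histology first. Depending on the lab, prefrontal Ntsr1-Cre labeling is mainly layer 6 corticothalamic cells or instead accumbens-projecting layer 5a cells. If the gene marks a different class there, your area comparison would also compare cell types.

Confirm your founder and inject a Cre-dependent, cell-filling reporter into both areas in three mice. Immunostain it alongside calbindin, Ctip2 and FoxP2, count cells by layer, and image accumbens and mediodorsal thalamus. Start sorting if prefrontal layer 6 cells and thalamic axons predominate. Otherwise, validate FoxP2-Cre likewise and use it for both areas.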